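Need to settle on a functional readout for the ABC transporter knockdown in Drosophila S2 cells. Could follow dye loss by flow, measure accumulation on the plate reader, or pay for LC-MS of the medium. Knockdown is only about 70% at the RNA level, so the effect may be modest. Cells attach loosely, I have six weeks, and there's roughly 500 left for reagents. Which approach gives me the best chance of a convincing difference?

Follow dye loss by flow. It suits loosely attached cells, excludes dead ones, and lets you normalise to starting fluorescence. Plate washes would lose cells, and LC-MS could swallow your budget in one pilot.

- Spend two weeks confirming inhibitor-sensitive efflux, trying rhodamine 123 with verapamil for ABCB transporters, or CFDA with MK-571 for ABCC.
- Load at about 1 µM, wash, and sample onto ice over two hours at 25 °C.
- Compare rate constants across four or five independent knockdowns, each paired with control dsRNA. Allow four to five days for protein depletion.
- Confirm with a second, non-overlapping dsRNA.

If the difference is marginal, give a second dsRNA dose. LC-MS is only worthwhile if neither dye works and you know a substrate.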